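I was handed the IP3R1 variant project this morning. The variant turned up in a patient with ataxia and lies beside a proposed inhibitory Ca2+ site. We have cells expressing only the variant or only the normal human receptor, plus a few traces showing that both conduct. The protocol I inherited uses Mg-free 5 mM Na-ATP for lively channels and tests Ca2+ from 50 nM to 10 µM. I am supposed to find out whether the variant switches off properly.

Would I believe a negative answer from this protocol? I would not. The receptor responds to free ATP with an EC50 around 150 µM, and at 5 mM a faulty channel can switch off just like a normal one. An IP3 titration would leave that problem in place.

I'll make 100 µM Na-ATP, no Mg2+ and 1 µM IP3 my main condition. I should lose little peak activity, but the curve will slide right, so stopping at 10 µM Ca2+ could miss the decline altogether. I'll add 30, 100 and 300 µM, go further if the normal receptor is still active, and replicate most heavily on its downslope. So little ATP buffers Ca2+ poorly, which means I need an appropriate chelator, fresh calculations and electrode readings.

I'm looking for normal activation followed by excess variant activity on that downslope. If I see it, I'll retest at 10 µM IP3 and make sure nothing opens without IP3. I'll also keep a full 5 mM series. Evidence for this ATP effect is limited to one site, and running both levels will show whether my variant shares it.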